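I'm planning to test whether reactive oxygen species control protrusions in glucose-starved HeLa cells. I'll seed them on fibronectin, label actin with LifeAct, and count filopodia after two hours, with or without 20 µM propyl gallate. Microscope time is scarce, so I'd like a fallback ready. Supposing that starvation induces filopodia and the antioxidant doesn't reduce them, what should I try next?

Your test assumes that the scavenger leaves nothing active behind. Some scavengers only exchange one oxidant for another, and a response to the second will then persist or grow.

In starved U2OS cells, your dose of propyl gallate actually increases filopodia, probably because it acts like superoxide dismutase and makes more of the true signal, extracellular H₂O₂. I can only suspect this in HeLa, but if it holds, you could abandon a correct hypothesis. Tempol, another dismutase mimic, might mislead you in the same way.

Make your fallback a test of peroxide itself. Titrate H₂O₂ on fed cells to look for a nontoxic dose that induces filopodia, working around the U2OS dose of 0.2 mM for two hours. Confirm that catalase, starting at 60 µg/mL, blocks that effect, and then add it during starvation. If extracellular peroxide carries the signal, counts should fall towards the fed level, although no fall would still leave intracellular oxidants possible. Finally, if propyl gallate raises your counts, combine it with catalase and see whether the extra filopodia disappear.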